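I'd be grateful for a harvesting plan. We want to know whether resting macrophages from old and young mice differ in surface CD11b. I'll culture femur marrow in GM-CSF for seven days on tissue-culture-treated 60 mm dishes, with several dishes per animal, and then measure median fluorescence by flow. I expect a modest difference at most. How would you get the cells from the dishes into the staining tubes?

The CD11b intensity you measure on these cells depends partly on how you detach them. Their tight grip tempts people to extend Accutase treatment in the incubator, but 5 minutes at room temperature plus 10 at 37°C alters the signal somewhat compared with an enzyme-free harvest on ice. That matters when you are looking for a modest effect.

For both ages, wash the dishes and apply Accutase for a timed 10 minutes at room temperature. Collect the loose cells and recover the rest by gentle scraping. This brings CD11b into line with an EDTA harvest. Note the yield and viability, which may not equal those from warm digestion.

Set aside a dish from each animal for 15 minutes of EDTA on ice and scraping. Gate live cells identically and compare the harvests for everything you quantify, since F4/80 remains moderately different. EDTA is an imperfect reference, with about 70% survival, so read disagreement beyond replicate spread as harvest dependence.

Base the age comparison on the room-temperature samples, and use the EDTA dishes to confirm it.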